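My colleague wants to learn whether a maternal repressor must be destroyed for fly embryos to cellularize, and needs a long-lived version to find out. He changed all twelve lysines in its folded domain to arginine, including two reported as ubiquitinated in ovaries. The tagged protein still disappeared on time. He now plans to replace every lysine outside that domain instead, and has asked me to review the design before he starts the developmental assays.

The developmental test depends on having a repressor that really persists, and this design may leave the controlling lysine untouched. He has excluded the folded domain because the twelve-site mutant disappeared. Yet one of those changes could be protective alone, with the other eleven cancelling its effect. Nobody knows how common this is, so the domain is simply unresolved. Replacing every lysine in the protein would carry the same risk.

I recommend first making the two ovary sites as singles and as a double in the otherwise normal protein. He should express them inducibly in case persistence harms the germ line. He should also compare their abundance, and that of his original mutant, with wild type before destruction starts. A weak initial signal would further undermine the original negative, although a normal one would not validate it.

Next he should score retention at matched stages across independent lines, trying small combinations with outside sites if necessary. The cellularization assay should use the least altered variant that persists consistently and localizes correctly. Without verified persistence, normal development would not show that destruction is dispensable.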